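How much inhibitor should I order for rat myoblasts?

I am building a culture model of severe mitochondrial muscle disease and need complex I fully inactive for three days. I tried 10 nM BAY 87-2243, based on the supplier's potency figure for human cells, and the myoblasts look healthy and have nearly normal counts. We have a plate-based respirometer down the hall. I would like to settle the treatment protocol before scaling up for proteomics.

Best answer: Hold the order until you have measured the dose in your myoblasts. A nanomolar catalogue potency can be a hundredfold or more below what full blockade takes. Some human cells need about 1 µM of this compound, and mouse cells can need around 20 µM. Few lines support those figures, and the proposed explanation, a difference in the ND1 subunit, is unproven. They cannot predict your rat dose.

First, find the FCCP concentration that gives your cells their highest oxygen consumption. Then set up vehicle wells and an inhibitor series from 10 nM to at least 20 µM. Take a baseline and add, in order, inhibitor, oligomycin, FCCP, and rotenone with antimycin A. If you also try metformin, add it 24 hours ahead because it enters slowly.

The key calculation uses the FCCP readings. Subtract each well's rotenone/antimycin rate, then divide the treated value by the vehicle value. You want the smallest dose that leaves essentially nothing. Stopping when basal respiration disappears can leave you well short.

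Size your order and stock from that result. For example, 20 µM at 0.1% DMSO means a 20 mM stock, so make sure it dissolves.

A large dose is not necessarily a nonspecific one. To find out, grow parental and isogenic Ndufs3 knockout myoblasts with drug or vehicle for 72 hours, supplying the pyruvate and uridine that knockouts need. Work out 100 × (1 − treated fold growth / vehicle fold growth) separately for each. The knockouts have no working complex I, so inhibition there is off-target. In that case, try titrating EVP 4593, whose dose seems to vary less between models.

Finally, check in permeabilized myoblasts that the drug eliminates ATP production from pyruvate plus malate while preserving production from succinate. With high glucose and both supplements, expect slower division and little apoptosis. Heavy caspase activation would suggest off-target toxicity, though not necessarily in nutrient-poor medium.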